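It is easy to dismiss a proton-current recording that reverses at the wrong voltage. In very small immune cells from tumours, however, ordinary leak drags the measurement toward zero even when the channel is real. Responses to pH and a known blocker are better evidence.

It is equally easy to dismiss an engineered clone with little of the repressor CRY1. Feedback possibly lowers the total, yet the target genes can still be strongly repressed. In both cases a customary benchmark condemns material that a test of function would keep.

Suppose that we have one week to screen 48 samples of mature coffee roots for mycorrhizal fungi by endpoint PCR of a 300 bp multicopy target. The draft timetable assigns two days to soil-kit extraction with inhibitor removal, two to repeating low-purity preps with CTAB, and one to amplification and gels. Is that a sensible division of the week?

The timetable commits us to repeats before anything has been tried in the assay. Where good material routinely misses a benchmark, that order manufactures failures. Absorbance here misleads as reversal voltage and protein level do, although for a different reason: these phenolic-rich roots contribute ultraviolet absorbers that may be harmless in a diluted reaction. Nearly all 48 could be repeated needlessly.

The replacements could also be worse. CTAB extracts can fail despite slightly better ratios, while kit extracts can give the band at A260/280 near 1.1 and A260/230 near 0.3. This is based on few samples, so move a trial PCR to the first day.

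1. Extract a few samples with the kit, including one known to be colonised.
2. Dilute to a nominal 20 ng/µL from the probably inflated readings.
3. Run 2 µL in 25 µL for 35 cycles, with a no-template control.
4. If distinct 300 bp bands appear and the control is blank, process the rest identically.
5. Spend the freed days on blank samples, varying the template and spiking with amplifiable DNA before considering re-extraction.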